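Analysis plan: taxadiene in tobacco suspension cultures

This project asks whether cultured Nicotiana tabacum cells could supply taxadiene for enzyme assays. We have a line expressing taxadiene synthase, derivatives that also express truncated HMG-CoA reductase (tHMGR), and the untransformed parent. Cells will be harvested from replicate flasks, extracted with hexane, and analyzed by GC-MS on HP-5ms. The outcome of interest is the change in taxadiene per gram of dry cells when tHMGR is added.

We will first generate cells carrying tHMGR without the synthase, plus an empty-vector line. In the related N. benthamiana, tHMGR raises a native compound that almost coelutes with taxadiene and shares m/z 272, 257, 122 and 107. Integrating those ions can therefore show a large gain where none exists, however many flasks are sampled. Whether tobacco cultures do the same is uncertain, and the tHMGR-only cells will tell us.

All four groups will be scanned over m/z 30–300. We will plot 218, 203, 175 and 147, which mark that compound, against 272 and 122. Spectra from the start to the end of the peak will be compared with authentic taxadiene and the tHMGR-only extract.

If no overlapping compound appears, ordinary integration will proceed. Otherwise, we will modify the temperature ramp or column until a blend of synthase-only and tHMGR-only extracts resolves. A gain will count only for a resolved, synthase-dependent peak with taxadiene's full spectrum. Failing that separation, we will leave the effect undetermined, because background subtraction assumes equal interference with and without the synthase.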